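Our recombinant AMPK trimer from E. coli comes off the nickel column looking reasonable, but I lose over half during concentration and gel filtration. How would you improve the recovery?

I'd suspect aggregation in the concentrator. Remove imidazole promptly into 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 1 mM TCEP. Use a rinsed 30 or 50 kDa regenerated cellulose unit, mixing between five-minute spins, and stop around 2 to 5 mg/mL. A 120 mL Superdex 200 accepts 5 mL, so you may barely need to concentrate.

Run equivalent proportions of eluate, clarified concentrate, pellet and column fractions on a gel. If loss precedes the column, concentrate by step elution from a small nickel column instead. A void peak suggests aggregates, so try overnight expression at 16 to 18 °C. Late fractions rich in the tagged subunit mean the nickel yield overstated your intact trimer, and moving the tag to the limiting subunit should help.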